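Dear student,

A Western blot is meant to identify a protein by antibody binding and size. Yet the amyloid antibody 6E10 can give a band near 55 kDa in mice making mutant human tau and no human amyloid, possibly by binding tau. In mice making both, it could pass for a 56 kDa amyloid cluster. A supposedly selective reagent and a plausible size can agree on the wrong molecule.

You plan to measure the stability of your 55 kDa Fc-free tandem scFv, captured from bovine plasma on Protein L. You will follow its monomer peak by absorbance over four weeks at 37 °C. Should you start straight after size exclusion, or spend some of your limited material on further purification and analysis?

Your resin is the trusted antibody, and your peak is the plausible band. Bovine kappa chains near 50 kDa can travel in that peak, making you overestimate monomer and credit their stability to your construct. Unlike a blot's stray band, your contaminants also enter the experiment, so recognising them is only half the job.

Spend the material. Whatever the charts say, Protein L can bring along bovine IgG, probably through sheer abundance, besides kappa chains and albumin–product complexes. Your fragment's missing Fc makes Protein G useful: load the neutralised eluate and collect what flows through, leaving most IgG behind. Then run Superdex 200 and discard the dimer shoulder. Kappa chains may remain, so choose fractions using silver-stained, nonreducing 8% gels that separate 50 from 55 kDa.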